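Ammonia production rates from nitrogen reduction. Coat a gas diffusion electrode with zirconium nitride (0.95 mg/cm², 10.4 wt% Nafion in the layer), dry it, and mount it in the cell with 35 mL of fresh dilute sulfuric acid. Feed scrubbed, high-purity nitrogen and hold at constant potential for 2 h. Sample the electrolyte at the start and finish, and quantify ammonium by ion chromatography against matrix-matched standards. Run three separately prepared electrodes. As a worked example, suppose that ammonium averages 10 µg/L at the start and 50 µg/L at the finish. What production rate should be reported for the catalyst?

A rise of 40 µg/L in 35 mL is 1.4 µg of ammonium, or about 78 nmol. Over two hours, that gives an apparent rate of 0.70 µg/h.

Assigning this to nitrogen reduction requires the electrode itself to contribute much less. However, each square centimetre carries about 9 µmol of nitride nitrogen, and surface hydrolysis of zirconium nitride in acid releases ammonium without any current. Less than 1% of the nitrogen in one square centimetre would supply the entire signal, which is quite plausible for a powder. Nafion adds roughly 100 nmol/cm² of exchange sites that can collect ammonium during preparation and release it into acid. Gas scrubbing, matched standards and replicate electrodes reveal neither source, and the starting sample misses anything released afterwards.

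No catalytic rate can therefore be reported yet. The 0.70 µg/h is ammonium accumulation of unassigned origin, more likely electrode release than catalysis. Electrodes should be soaked until release levels off, then compared in fresh acid at open circuit, under argon at the working potential, and under nitrogen. Only an excess confirmed quantitatively with purified ¹⁵N₂, ideally sustained beyond the electrode's nitrogen inventory, should be normalised to area or mass as a production rate.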